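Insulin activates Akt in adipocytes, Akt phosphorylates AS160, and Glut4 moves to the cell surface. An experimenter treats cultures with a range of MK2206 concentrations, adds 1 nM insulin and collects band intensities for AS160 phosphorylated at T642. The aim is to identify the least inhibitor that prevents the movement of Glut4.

Most people would first increase the dose until the band disappeared. That assumes translocation reaches zero only when phosphorylation does. Yet translocation can cease with substantial phosphorylation remaining, so this rule overdoses.

Derive the criterion from the transporter instead. In unpermeabilized cells expressing HA-Glut4-GFP, HA staining scales with surface reporter and GFP with total reporter. Their background-corrected ratio, S, therefore tracks the share at the surface.

At dose d, insulin contributes Δ(d) = S(insulin, d) − S(no insulin, d). Dividing by the vehicle response cancels the detection scale, giving F(d) = Δ(d)/Δ(0). Measure F at half-log intervals from 0.01 to 10 µM, allowing 60 minutes of drug before 30 minutes of insulin. Select the smallest d with F inside a preset tolerance, such as 0.05–0.10.

An off-target effect could also lower F. Hence resistant Akt2-W80A, expressed near endogenous levels, must restore the normal response at that dose. Its resistance is established through 1 µM.

Evidence across laboratories is mixed, so plot F against band intensity for your own system.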